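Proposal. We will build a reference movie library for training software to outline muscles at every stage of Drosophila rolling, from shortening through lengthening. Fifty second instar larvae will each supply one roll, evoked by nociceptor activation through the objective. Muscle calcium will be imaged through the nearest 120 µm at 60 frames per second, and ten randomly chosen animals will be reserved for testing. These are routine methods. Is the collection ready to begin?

Review. Leakage between training and test frames is the standard complaint about such projects, and reserving whole animals answers it.

My concern is that every example will be elicited from the direction in which it is viewed, with the far half of the specimen unseen. Where the position of a cue shapes the response, a collection made this way can be large and still omit much of the behaviour. A random test set inherits the same gap.

Larvae roll toward the side on which nociceptors are stimulated. Under your conditions, expect about forty movies of muscles contracting into the C-bend and ten of muscles relaxing out of it. Stronger excitation near the objective is the probable reason, although that is unproven. Your test set would hold about two relaxing views, and might hold none. The software could then score well overall while failing on lengthening fibres.

I recommend a revision before you start, since the choice of trigger appears to govern which phase enters the library. Set a quota for each view, say 25 animals. Using nociceptors alone, at about six rolls per usable relaxing view, you should budget 150 rolls. Activating the downstream Goro command neurons produces both views and may be cheaper, so pilot it and count the yield. Label every movie with its trigger, direction and visible phase, remembering that balanced directions are no evidence of balanced phases. Then reserve five animals of each phase for testing, and report accuracy separately for contraction and relaxation.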